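## Which thiophenols aggregate citrate gold

On 60 nm citrate gold in dilute borate at pH 8.5, thiophenol Raman reporters (about 4 µM) with moderately or strongly electron-donating para groups cause aggregation. Amino (Hammett constant σp −0.66) and hydroxy (−0.37) precipitate the colloid rapidly and completely. Methoxy (−0.27) costs about 80% of the plasmon absorbance after centrifugation. Nitro, cyano and trifluoromethyl retain absorbance like uncoated particles.

Choosing by spectrum alone, or trusting a polar group to keep particles dispersed, can therefore cost you the batch.

Coating weakens the particles' negative charge, but less so at higher σp. Insufficient charge repulsion is the likely explanation for aggregation, although bridging or hydrogen bonding by the para groups remains possible.

## Shortlist by σp, then by spectrum

By default, shortlist nitro (0.78), cyano (0.66) or trifluoromethyl (0.54), and avoid methoxy, hydroxy and amino. Strongly positive σp is not essential: chloro, phenyl and unsubstituted thiophenol also leave particles dispersed. The boundary lies near −0.2. Raising σp above zero retains no extra absorbance, although it tends to preserve more charge.

Nitro (1336 cm⁻¹) and cyano (2225 cm⁻¹) are one workable pair, remaining distinguishable as mixed antibody tags in at least one assay.

For a workable coating recipe, add 2 µL of 2 mM reporter in acetonitrile to 1 mL of colloid (2.6 × 10¹⁰ particles/mL) in 2 mM borate, pH 8.5. Vortex, rotate for 5 min and spin for 10 min at 5,500 rpm, adjusting for your rotor. Resuspend in 1 mL of 2 mM borate and use immediately.

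## Checking your own colloid

The pattern holds for freshly coated particles, and nitro, methoxy and amino behave the same way with the antibody linker dithiobis(succinimidyl propionate), or DSP, present. It is unproven for other particles, buffers, doses or reporters (including ortho or meta isomers and charged substituents), or with storage, salt or serum, so check those cases.

Treat aliquots with your candidate, 4-nitrobenzenethiol or acetonitrile alone under your intended conditions. Spin and resuspend identically, then compare colour and plasmon absorbance (539 nm for 60 nm gold). Both controls must stay dispersed, so adjust conditions until they do. If the candidate stays red and matches them, keep it whatever its σp, and recheck after adding linker and antibody. If it fails, switch to a higher-σp reporter, or screen alternatives individually if its σp was already high.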